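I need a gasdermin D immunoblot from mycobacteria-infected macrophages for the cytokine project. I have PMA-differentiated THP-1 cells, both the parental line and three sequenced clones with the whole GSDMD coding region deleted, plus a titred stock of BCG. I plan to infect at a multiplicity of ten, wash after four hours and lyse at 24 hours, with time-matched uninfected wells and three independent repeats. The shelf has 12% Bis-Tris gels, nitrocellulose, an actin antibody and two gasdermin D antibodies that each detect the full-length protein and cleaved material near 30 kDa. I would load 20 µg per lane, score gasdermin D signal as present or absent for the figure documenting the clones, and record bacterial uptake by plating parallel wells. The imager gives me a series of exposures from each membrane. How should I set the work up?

The figure only has to show that gasdermin D is present in the parental line and absent from the clones. THP-1 macrophages normally express it well, so 20 µg should give a clear full-length band near 53 kDa, and a 12% gel will separate that from anything near 30 kDa.

BCG lacks the ESX-1 secretion system, so I may see little cleavage at 24 hours. That would matter if I were measuring pyroptosis, but full-length protein is enough for a present call. Conversely, if infection does drive cleavage, both antibodies recognise the product, and I doubt that enough cells would die and detach to erase the parental signal. The uninfected wells would still document the clones if they did.

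A truncated protein escaping detection isn't a credible worry with the whole coding region deleted and the clones sequenced. Cross-reaction is more plausible, particularly with bacterial protein in the infected lysates, and it could put a band near 30 kDa in a knockout lane. I already have the means to recognise it, though. A band that persists across all three deletion clones, especially with only one antibody or only after infection, is very unlikely to be gasdermin D.

A false absence from poor loading or transfer would show in the actin signal, and the exposure series lets me check the clone lanes well after the parental band has become strong. Saturation doesn't undermine a yes-or-no score. Differences in uptake could matter for the cytokine work, and the plating will record them, but they cannot alter this call.

I'll go ahead as planned, running parental and clone lysates, infected and uninfected, together on each membrane for all three repeats. I'll score a clone as absent when it has normal actin and lacks the parental gasdermin D signal with both antibodies, including at the long exposure.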